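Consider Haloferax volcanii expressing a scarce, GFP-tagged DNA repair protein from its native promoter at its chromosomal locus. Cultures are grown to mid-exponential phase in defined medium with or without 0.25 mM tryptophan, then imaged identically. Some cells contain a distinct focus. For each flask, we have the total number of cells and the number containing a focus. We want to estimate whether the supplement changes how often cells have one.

Dismissing the unsupplemented foci as leak would discard valid counts. That concern arises when a tryptophan-inducible, stable, polymerizing fusion accumulates in stationary cells, making dim spots and probable aggregates score alike. Here the native promoter drives expression in growing cells, so ordinary counting applies.

Each cell shows a focus with probability p. Among n independent cells, the positive count k is binomial with mean np. Hence k/n estimates p, with standard error √[p(1 − p)/n]. Calculate k/n for each flask and compare the conditions, treating flasks as replicates.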